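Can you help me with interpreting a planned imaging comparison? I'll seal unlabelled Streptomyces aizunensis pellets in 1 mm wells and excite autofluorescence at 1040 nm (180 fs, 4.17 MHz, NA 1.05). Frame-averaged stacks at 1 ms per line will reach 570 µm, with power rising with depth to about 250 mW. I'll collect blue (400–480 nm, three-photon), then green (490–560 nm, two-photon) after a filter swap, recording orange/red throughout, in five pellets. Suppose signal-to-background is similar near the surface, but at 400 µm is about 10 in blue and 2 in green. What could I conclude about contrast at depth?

The obvious reading is that blue gives about fivefold better contrast at 400 µm, as expected when three-photon excitation suppresses out-of-focus fluorescence.

Could the first stack have bleached the pellet and disadvantaged green? Out-of-focus bleaching in the upper layers would remove fluorophores that generate green background, tending to improve its contrast. To create your gap, bleaching would instead have to remove most of the deep focal signal while sparing that background. That is unlikely with brief scans and attenuated light at depth, and would probably show in your repeated orange/red channel.

The reading holds: in these pellets, three-photon blue autofluorescence retains substantially better contrast at depth than two-photon green.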